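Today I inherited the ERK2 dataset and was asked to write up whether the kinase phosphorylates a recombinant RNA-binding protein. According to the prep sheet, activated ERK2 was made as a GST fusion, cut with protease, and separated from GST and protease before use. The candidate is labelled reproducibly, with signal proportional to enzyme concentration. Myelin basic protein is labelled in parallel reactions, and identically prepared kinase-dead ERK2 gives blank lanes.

I would hesitate if the labelling came only from an intact GST fusion, since those preparations can modify proteins that the kinase alone does not, despite sound controls. Here the GST was removed before any reaction was run. The activity already belongs to untagged enzyme, so no tag comparison is needed.

I'll subtract background, quantify the candidate against myelin basic protein, and show the kinase-dead lanes alongside. My write-up will say that ERK2 directly phosphorylates the RNA-binding protein in vitro, give the relative efficiency, and leave its role in cells open.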